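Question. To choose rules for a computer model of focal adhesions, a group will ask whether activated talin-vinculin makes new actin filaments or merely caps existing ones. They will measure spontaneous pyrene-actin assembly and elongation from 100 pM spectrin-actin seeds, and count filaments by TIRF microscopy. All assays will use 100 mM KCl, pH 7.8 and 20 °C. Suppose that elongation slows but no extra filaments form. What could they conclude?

Model answer. One might fear that the proteins distort pyrene fluorescence, but the direct filament counts make the nucleation result independent of that dye. What all three assays share is an environment that is cellular on one axis and artificial on two. Where variables counterbalance each other, such a hybrid can silence one function of a protein while sparing another.

The salt here screens binding, with neither warmth nor lower pH to promote actin assembly and, probably, provide nuclei for stabilization. Capping can survive salt that abolishes nucleation, so the complex would look healthy and appear to be purely a capper. The model could then lack a source of filaments.

They could conclude only that it caps in this buffer. Nucleation is lost by 75 mM KCl at their temperature and pH, whereas their own 100 mM permits strong nucleation at 37 °C and pH 7.0. They should change both settings, since the separate contributions are unknown, and adjust the pH at the working temperature. They also need a control for nucleating activity at 25 mM KCl, pH 7.8 and 20 °C, which the seeded assay cannot replace. If nucleation appears in the warm assay, they should repeat it with profilin, which greatly reduces it, before giving the model a rate.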